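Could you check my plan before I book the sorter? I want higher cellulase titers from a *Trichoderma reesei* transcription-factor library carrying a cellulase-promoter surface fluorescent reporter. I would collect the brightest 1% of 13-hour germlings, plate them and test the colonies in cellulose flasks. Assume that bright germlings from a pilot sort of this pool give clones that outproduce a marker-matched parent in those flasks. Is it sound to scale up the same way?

Germling fluorescence comes from reporter made in the first hours of growth, so it captures only differences present by then. With glycosylation and protein degradation libraries, that can leave hypersecretors looking like the parent, and protoplasts from 72-hour cellulose cultures are worth examining. Your bright germlings, however, give clones that pass the flask assay, as can happen with transcription-factor libraries. Your early readout is already finding producers, and protoplasts would cost about another week. Scale up the germling sort as planned, and keep confirming hits against the marker-matched parent.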